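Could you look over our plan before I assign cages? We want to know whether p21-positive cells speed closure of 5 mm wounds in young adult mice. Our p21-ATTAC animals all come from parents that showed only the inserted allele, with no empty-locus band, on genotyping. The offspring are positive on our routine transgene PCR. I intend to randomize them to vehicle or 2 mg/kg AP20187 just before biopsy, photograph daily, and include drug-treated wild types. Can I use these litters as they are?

Yes, use these litters and randomize as planned. A positive PCR can mislead when it conceals heterozygotes, whose single copy may give too little killing at this dose. Your breeders are all homozygous, so their offspring are too, and no further breeding or copy-number testing is needed.

Your injection already covers the first hours, when p21 protein appears. Divide each wound's area by its starting area and compare groups over days 1–3. Since outcomes vary among laboratories, make the usual depletion check at 24 hours, scoring p21 protein separately in dermis and epidermis.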